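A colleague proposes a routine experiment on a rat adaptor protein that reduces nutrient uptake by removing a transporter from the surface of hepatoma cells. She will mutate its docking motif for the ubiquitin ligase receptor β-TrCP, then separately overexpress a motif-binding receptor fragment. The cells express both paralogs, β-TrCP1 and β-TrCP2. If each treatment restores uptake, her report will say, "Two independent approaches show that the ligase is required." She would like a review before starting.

The approaches are not independent. One alters the motif and the other occupies it, so their agreement supports only "requires an intact motif."

The distinction matters for HIV-1 Vpu. In CD4-expressing human 293T cells, both treatments stop it from countering tetherin, while β-TrCP siRNA leaves it active. In 293FT cells, however, double knockout brings it down to roughly the mutant's level, and β-TrCP2 add-back restores it. Findings are mixed across laboratories, and whether other adaptors share this mismatch is unsettled. If hers does, siRNA alone could lead her to discard a real requirement. She should check the hepatoma cells as follows.

1. Silence each paralog alone and both together, alongside control siRNA. A starting recipe is 50 pmol of each siRNA on two consecutive days, with harvest 48 hours later.
2. Measure depletion, preferably by immunoblot, and verify that a known β-TrCP-dependent process fails.
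3. Include wild-type adaptor, well-expressed mutant and empty vector under every treatment. Divide by that treatment's empty-vector reading, since silencing alone could change transporter levels.
4. Measure uptake, surface transporter and total transporter separately, because they need not move together.
5. If wild type becomes as weak as the mutant, confirm dependence by rescue with siRNA-resistant receptor. If it stays stronger, write "persists after knockdown" and state by how much. That does not show independence, even when the control process fails.
6. For persisting activity, the first thing to try is knocking out both paralogs and adding receptor back. Keep the mutant in the comparison, because leftover activity may have nothing to do with the motif.

If wild type still outperforms the mutant in the knockout, she should report support for a ligase-independent role of the motif. If it falls to the mutant's level and add-back reverses the fall, she should report that the motif-dependent activity requires the ligase in these cells.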